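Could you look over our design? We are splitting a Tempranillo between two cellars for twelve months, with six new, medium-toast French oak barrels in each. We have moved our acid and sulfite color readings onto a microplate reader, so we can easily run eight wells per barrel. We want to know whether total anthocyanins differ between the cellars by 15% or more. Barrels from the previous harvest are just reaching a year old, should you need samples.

A quick finding of "no difference between cellars" could easily be wrong, because six barrels each may have little chance of detecting 15%. Your plate reader still obtains anthocyanins by subtracting scaled sulfite-resistant color from total pigment color. Aging leaves a small remainder, whose coefficient of variation (CV) among matched barrels can be 30–50%, against roughly 3% for phenols or color intensity.

First, draw separate samples from the previous harvest's barrels. Average the wells for each barrel, then compute each measure's CV across those averages. Trust these over my figures, which rest on little evidence.

Second, see how much the wells contribute, using barrel CV² = observed CV² − assay CV²/8. If the wells vary by 15% and the barrel averages by 40%, the barrel CV is still almost 40%. Your sample size is the number of barrels.

Third, size for the most variable outcome you cannot do without. At 80% power and 5% significance, each cellar needs n = 2 × (2.8 × CV/d)². With CV = 40 and d = 15, that is about 112. Even estimating one cellar's mean to ±15%, using n = (t × CV/15)² with n − 1 degrees of freedom, takes about thirty.

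Fourth, and most valuable, put the same pilot samples through HPLC or the pH-differential assay before changing your order. CVs of 3–10% are possible, which would bring you down to around eight barrels per cellar at the upper end. It is not known whether the assay itself explains that lower spread, which is why you need shared samples.

Fifth, if the count stays beyond reach, either accept a less precise anthocyanin comparison or make polymeric pigments or color intensity primary, provided that serves your purpose.

Finally, after aging, recompute each cellar's CV from its barrel averages and report the difference with its confidence interval.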